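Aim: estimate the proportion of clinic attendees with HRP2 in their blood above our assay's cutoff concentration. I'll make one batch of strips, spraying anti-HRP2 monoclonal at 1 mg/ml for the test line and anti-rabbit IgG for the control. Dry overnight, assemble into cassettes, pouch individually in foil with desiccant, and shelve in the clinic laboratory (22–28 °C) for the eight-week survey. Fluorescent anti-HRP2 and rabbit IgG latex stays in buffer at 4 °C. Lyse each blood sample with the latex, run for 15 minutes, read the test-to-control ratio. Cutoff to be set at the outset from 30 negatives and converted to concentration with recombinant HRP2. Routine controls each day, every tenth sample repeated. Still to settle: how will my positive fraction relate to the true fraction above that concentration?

A cutoff fixed at the outset represents the same concentration only while the assay response stays steady, so storage deserves a look. Loss of capture activity could hide weak positives, while a weakening control line or ageing membrane could inflate ratios. However, dried antibodies on nitrocellulose, individually sealed in foil with desiccant, generally last many months or longer at room temperature. Eight weeks at 22–28 °C is a mild exposure, and substantial deterioration is unlikely.

The liquid latex could also aggregate or lose activity, but refrigeration in a suitable buffer is normal storage over this period. The ratio partly compensates for changes in particle delivery, and the daily controls should reveal drift large enough to reclassify many samples.

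Ordinary imprecision will move some samples across the cutoff in either direction. This matters only in proportion to how many lie close to it, and HRP2 concentrations in positive people span orders of magnitude. A few antigen-free samples may also cross a cutoff derived from 30 negatives, perhaps around one percent or less with a mean plus three standard deviations rule. That would be important only if positives were very rare.

The positive fraction should therefore closely approximate the true fraction above the stated concentration, within sampling error and minor misclassification near the threshold, with no material storage bias expected. The plan can proceed as written, with the threshold reported in equivalents of the recombinant HRP2 used.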